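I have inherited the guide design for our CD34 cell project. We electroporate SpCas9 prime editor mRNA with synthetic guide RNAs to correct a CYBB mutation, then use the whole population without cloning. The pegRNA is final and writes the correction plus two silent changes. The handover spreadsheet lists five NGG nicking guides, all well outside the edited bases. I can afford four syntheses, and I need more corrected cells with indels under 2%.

RNA delivery doesn't change the underlying problem. Every guide in that spreadsheet can nick while the pegRNA's nick is still open, and any resulting indels stay in my population. I want a PE3b guide, whose target appears only once the edit is written.

The spreadsheet covers only NGG. The protein made from our mRNA is ordinary SpCas9, so it also has weak activity at NAG, and including that should roughly double my candidates. I'll write out the product with all three changes and search the strand opposite the pegRNA protospacer for both PAMs, keeping even very close nicks. The silent changes count toward selectivity too. My best prospects have a newly created PAM or changes in the ten or so bases nearest the PAM. They get my synthesis money first, and spreadsheet guides get the remainder.

I can't assume a NAG guide works, since there is little evidence and an inactive one would look beautifully clean. I'll sequence replicate electroporations beside untreated and pegRNA-only cells. Of the guides that raise correction within the 2% limit, I'll keep the one with most correction per indel. Failing that, we skip the nick.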